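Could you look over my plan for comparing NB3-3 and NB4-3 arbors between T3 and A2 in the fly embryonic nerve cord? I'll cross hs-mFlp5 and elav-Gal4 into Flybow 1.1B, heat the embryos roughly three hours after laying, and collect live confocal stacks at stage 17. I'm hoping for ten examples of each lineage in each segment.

Both your targets are among six late-delaminating neuroblasts that rarely give clones after such an early shock. Add separate embryos shocked at stage 11, which do yield them. Collect for an hour, wait 6 hours at 25°C, then immerse the sealed plates at 37°C for 28 minutes.

Don't assume the clones are whole. Early neuroblasts usually lack labelled first-born cells with either timing, and late lineages can be incomplete too. Check your arbors against DiI references, and give the stage 11 cohort most of your microscope time.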